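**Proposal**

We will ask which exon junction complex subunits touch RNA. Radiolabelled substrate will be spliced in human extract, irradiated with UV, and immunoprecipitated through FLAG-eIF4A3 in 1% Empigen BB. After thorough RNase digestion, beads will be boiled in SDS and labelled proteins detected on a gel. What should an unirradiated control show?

**Review**

This control relies on a harsh treatment erasing a signal, and protected signals sometimes persist. Coral algae fixed alive in formalin, for instance, reportedly still exclude a viability dye, for reasons unknown.

Persistence is likely on your beads too. MAGOH–Y14 locks eIF4A3 around RNA firmly enough to resist Empigen without crosslinking, so even Y14 can recover spliced mRNA while loosely recruited eIF4A3 washes off. If you were measuring bead-bound RNA, your control would be positive.

However, that requires a folded complex, and you measure labelled protein after boiling in SDS. The clamp will unfold and release any RNA not covalently attached, however well it survived the washes. Expect no RNA-labelled protein band without UV. Run the control as written, and read UV-dependent bands as evidence of direct contact.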